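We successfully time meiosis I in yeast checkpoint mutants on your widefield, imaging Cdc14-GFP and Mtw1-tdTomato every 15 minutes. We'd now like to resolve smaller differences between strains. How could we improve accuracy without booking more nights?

If your mutants include mad1Δ or mad2Δ, change the anaphase marker first. They often release Cdc14 early, even before kinetochores split, which can exaggerate their acceleration at any frame rate. Check your movies for that reversed order, keeping those cells in the analysis. Swap Cdc14-GFP for Rec8-GFP in all strains you compare, and score the onset of abrupt bulk loss, since pericentromeric Rec8 stays. Cdc14 remains fine for wild type and mad3Δ.

Then shorten the interval to five minutes and spread the same light over the extra frames. Metaphase I lasts only a few tens of minutes, so 15-minute sampling is coarse. Rounding at both ends adds about six minutes of standard deviation per cell, which falls to two at five-minute sampling.

Cut exposure to about a third, use 2 × 2 binning if the kinetochore clusters remain distinct, and take five to seven sections about 1 µm apart. You can also save light by starting acquisition shortly before prophase exit. Keep a few wild-type fields at the old settings on the first night to check that timing and sporulation are unchanged.

Put all strains in one multiwell chamber, with wild type every night, and compare within nights. Fill each interval with as many positions as the stage allows, aiming for 50 to 100 cells per strain. With a total standard deviation of ten minutes, 100 cells each will reveal a difference of about four minutes, provided it repeats across independent cultures.

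Score blind with fixed definitions, and treat nights as your replicates. Time kinetochore reclustering to splitting separately from splitting to anaphase, since mad1Δ and mad2Δ can lengthen the first while shortening the second. If the spread between cells in your existing movies is well above ten minutes, more cells or a tighter start event will help more than faster frames.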